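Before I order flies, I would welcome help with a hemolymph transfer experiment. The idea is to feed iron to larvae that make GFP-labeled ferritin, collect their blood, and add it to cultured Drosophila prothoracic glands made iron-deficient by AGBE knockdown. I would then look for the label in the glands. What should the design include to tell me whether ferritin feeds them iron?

Build it around whether the glands recover. Their iron shortage makes them accumulate heme precursors that glow red. Blood from iron-fed ferritin-GFP larvae markedly dims that glow in these cultures, yet deposits no detectable GFP, so looking only for label would miss the effect.

Prepare donors on 1 mM ferric ammonium citrate and on 120 µM of the chelator BPS. Give brain-ring gland complexes 100 µl blood per 1 ml Schneider's medium containing 10% fetal bovine serum. Run plain medium as a negative control and transferrin-1-GFP-secreting fat bodies as a positive one. After 24–48 hours at 25 °C, photograph red and green. Expect the BPS group to stay red.

Next, narrow down the source. Free iron does not rescue these glands, while blood from iron-fed transferrin-1 knockdown donors keeps most of its effect. That points toward ferritin without demonstrating that it enters.

Measure gland iron to check that the fading reflects delivery, then try stripping ferritin from the transferrin-depleted blood. Name it as the carrier only if the rescue is lost.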